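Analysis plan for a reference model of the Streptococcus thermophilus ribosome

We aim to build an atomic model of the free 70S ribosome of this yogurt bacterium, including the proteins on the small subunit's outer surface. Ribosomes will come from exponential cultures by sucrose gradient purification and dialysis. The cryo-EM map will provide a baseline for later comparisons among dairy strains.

The first analysis will establish whether the sample consists of single ribosomes. This species encodes long-form hibernation promoting factor (HPF). In a strain of its relative Lactococcus lactis, which shares that factor, exponential-phase 70S fractions are rich in 100S dimers when imaged after dialysis. Ours might be too, and tightly boxed halves of dimers could then enter a map meant to represent free ribosomes.

We will survey a few hundred ribosomes in thinly populated parts of a pilot grid of the dialyzed material. A dimer will be defined as two ribosomes connected through their small subunits. We will verify that connection in 2D class averages, using boxes wide enough for both partners.

Should dimers prove common, we will reserve the batch for a possible dimer reconstruction and try an HPF-deficient strain for the reference model. Should they prove rare, we will state the observed background with the deposited map and proceed to full collection on the original batch.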